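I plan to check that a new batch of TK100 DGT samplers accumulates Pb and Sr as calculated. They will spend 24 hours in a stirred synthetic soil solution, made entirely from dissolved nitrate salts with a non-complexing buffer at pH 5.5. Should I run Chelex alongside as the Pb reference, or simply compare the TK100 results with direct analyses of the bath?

A second resin earns its place when a sampler may enlarge the pool it is measuring by changing the local chemistry. TK100 invites that suspicion because it gives off protons. In real soil, these probably liberate Pb from particle surfaces, giving values three to ten times those from Chelex, which is therefore the resin for resupply studies.

That route requires a store of sorbed Pb. Your bath has no solids, and all its Pb is already dissolved, so there is nothing extra to liberate.

Take your second option. Sample the bath at the start and end, record its temperature, and calculate DGT concentrations from the recovery-corrected masses. Compare these with the mean bath concentrations, using your normal acceptance limits. Chelex would add nothing that you need.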